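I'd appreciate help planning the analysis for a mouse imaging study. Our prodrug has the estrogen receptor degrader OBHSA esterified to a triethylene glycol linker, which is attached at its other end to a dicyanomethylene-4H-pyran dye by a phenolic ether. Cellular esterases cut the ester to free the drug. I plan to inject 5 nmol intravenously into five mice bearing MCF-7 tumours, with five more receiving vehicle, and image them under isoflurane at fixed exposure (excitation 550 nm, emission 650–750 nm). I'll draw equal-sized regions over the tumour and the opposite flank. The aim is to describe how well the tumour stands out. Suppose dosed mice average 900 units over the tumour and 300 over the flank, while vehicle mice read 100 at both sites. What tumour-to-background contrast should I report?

I first wonder about the linker, because esterase cleavage frees the drug but leaves triethylene glycol on the dye. The chain itself is unconjugated and unlikely to quench much. The ether does prevent phenolate formation, which tends to make this dye class bluer and dimmer at these settings. However, that ether is present before and after cleavage, and your supposed readings are well above vehicle at both sites. Any uniform dimming therefore leaves a usable signal, though I wouldn't interpret it as drug release.

Next I consider what else glows. Skin, fur and chow can contribute, but vehicle mice read 100 at both sites, so neither the vehicle nor native fluorescence explains the tumour's advantage. Should I subtract that baseline? Doing so gives 800/200, or 4, which describes the probe-derived signal. Your aim is how well the tumour stands out, and autofluorescence is part of the background it must stand out against.

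I would report a tumour-to-background ratio of 3.0, from 900/300, calculating it for each mouse and stating the time after injection. The vehicle ratio of 1.0 belongs alongside it. If you also give 4.0, label it as the vehicle-subtracted ratio.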